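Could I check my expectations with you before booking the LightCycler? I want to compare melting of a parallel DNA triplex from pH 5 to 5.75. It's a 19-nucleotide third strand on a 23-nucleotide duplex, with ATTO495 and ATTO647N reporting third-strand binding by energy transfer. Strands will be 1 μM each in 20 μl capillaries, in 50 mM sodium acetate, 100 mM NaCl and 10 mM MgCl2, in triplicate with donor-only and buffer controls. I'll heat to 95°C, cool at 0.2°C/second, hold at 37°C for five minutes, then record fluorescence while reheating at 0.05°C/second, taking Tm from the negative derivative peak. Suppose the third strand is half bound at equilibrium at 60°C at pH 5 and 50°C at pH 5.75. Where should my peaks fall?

A melting peak matches the equilibrium midpoint only if binding keeps up with the temperature, and triplexes are slow. Third strands associate at roughly 10³ to 10⁴ M⁻¹ s⁻¹. At the midpoint you have 0.5 μM of each partner free, so equilibration would take roughly one to ten minutes. You're heating at 3°C per minute, which crosses much of the transition in that time. The strand will therefore stay bound past its equilibrium midpoint, until dissociation speeds up enough to catch up. Your fast cooling and short hold may also leave some triplex unformed, particularly at pH 5.75.

So I'd expect peaks above 60°C and 50°C, probably by several degrees, though I can't give exact positions without the rates. The pH 5 sample should still melt higher, but the lags may differ, so the gap needn't be 10°C.

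I'd book a longer slot and use about 0.2°C per minute, with steps and holds if necessary, recording both cooling and heating. Once those curves overlap, your peaks should fall near 60°C and 50°C.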